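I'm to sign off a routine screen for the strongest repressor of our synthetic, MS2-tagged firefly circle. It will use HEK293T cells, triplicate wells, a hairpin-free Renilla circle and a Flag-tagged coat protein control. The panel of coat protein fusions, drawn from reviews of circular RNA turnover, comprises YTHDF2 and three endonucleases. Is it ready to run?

The controls are fine, but the panel was filtered by natural role before anything was measured. Forced onto an RNA, proteins can repress targets that they could never cleave, probably by recruiting help. Our filter has dropped every cap and tail factor, so I might crown a mediocre winner and never know.

Two omissions matter most. CNOT7 and DCP1A can each reduce synthetic-circle output by over 90%, against roughly 40% for YTHDF2 on plasmid-made circles, an inexact comparison. Nor should I simply add more enzymes, given that dead CNOT7 represses and DCP2 doesn't in plasmid assays. I'll sign once CNOT7 and DCP1A fusions are included. All effectors will go in as capped, tailed mRNA, at 6:1:1 with target and reference, and I'll rank them by firefly/Renilla relative to Flag at 48 hours.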